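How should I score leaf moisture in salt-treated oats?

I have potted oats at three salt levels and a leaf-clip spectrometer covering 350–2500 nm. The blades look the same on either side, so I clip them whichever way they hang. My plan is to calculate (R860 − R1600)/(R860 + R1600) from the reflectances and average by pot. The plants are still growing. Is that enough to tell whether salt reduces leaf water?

Find out first whether turning a blade over changes its score. In durum flag leaves, the underside is brighter around 860 nm and darker around 1600 nm, and both differences push your index up. Yet the strong water bands at 1400 and 1900 nm are darker on top, so the 1600 nm gap probably comes from structure or dry matter. If salt changes how your leaves hang, orientation could pass for a salt effect. Oats may behave differently from wheat, so check as follows.

1. Rescan leaves on both sides at every salt level, labeling each side.
2. Plot lower minus upper reflectance across the spectrum.
3. Model the index with side, salt and their interaction, including pot and leaf as random effects.
4. If side matters, remeasure on one fixed side, or fit the PROSPECT leaf model to obtain equivalent water thickness. That estimate appears insensitive to side in durum, but give it the same test.
5. Verify a subset against (fresh mass − dry mass)/area.

Avoid subtracting a single offset, because the gap can change with stress.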